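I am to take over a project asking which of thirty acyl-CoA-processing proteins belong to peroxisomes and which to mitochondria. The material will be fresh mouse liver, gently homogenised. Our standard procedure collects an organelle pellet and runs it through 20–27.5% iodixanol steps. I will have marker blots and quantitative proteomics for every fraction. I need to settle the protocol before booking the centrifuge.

Is there any reason to drop the gradient? The case I remember concerns gently lysed human osteosarcoma cells, where these organelles run close on 8–18% iodixanol and a fine series of pelleting spins separates them better. If that were my material and my gradient, I would try the pelleting series first.

But I have mouse liver, and our pellet goes onto a denser gradient. That combination separates the pair well, with peroxisomes banding at the higher density. Results differ between labs, and nobody knows why. The lighter gradient may just be too light to spread the two, but my choice holds whether or not that is the explanation.

I'll make the ordinary check on the first preparation, blotting all fractions for peroxisomal, mitochondrial, endoplasmic reticulum, lysosomal and endosomal markers to confirm the separation in my hands. Then I'll scale each protein's profile to sum to one and compare my thirty with the markers. I'm booking the centrifuge for our standard procedure.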